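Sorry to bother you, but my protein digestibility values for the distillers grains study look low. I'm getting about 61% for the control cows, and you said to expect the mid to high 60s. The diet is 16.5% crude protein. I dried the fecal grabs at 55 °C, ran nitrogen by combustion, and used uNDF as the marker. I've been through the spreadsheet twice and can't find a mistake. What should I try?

It's no bother. I'd check the uNDF values first, since a marker error lowers digestibility even when the spreadsheet is perfect. The quickest test is to calculate dry matter digestibility as 100 × (1 − diet uNDF / fecal uNDF). For milking cows, I'd expect roughly 65 to 70%.

If yours is nearer 60%, and NDF digestibility is also low, diet uNDF is probably too high or fecal uNDF too low. A TMR sample with too much forage can do that, so compare it with the value calculated from the ingredients, and subtract the uNDF in refusals. Fine fecal particles can also escape from the bags. Rerun the diet and a few fecals together for the full 240 hours, with the same grind, tight-pored bags, blanks and a standard.

Check when you took the grabs, too. On a dry TMR fed once each morning, fecal uNDF tends to be lowest in the first four hours after feeding, so grabs taken then understate protein digestibility, though probably not by your whole gap. Other rations or feeding schedules may shift that low point. If yours all came from one time of day, the fix is to composite about eight spread around the clock.

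If dry matter digestibility looks normal, turn to the nitrogen. On your diet, 67% dry matter digestibility and 17% fecal crude protein would give 66% protein digestibility, whereas getting 61% takes about 19.5% fecal protein. Rerun a few samples with a check standard, confirm that 16.5% is the measured value for the diet fed, and make sure that protein and uNDF are both on a 105 °C dry matter basis. Urine in the samples would also inflate fecal nitrogen. Your 55 °C drying isn't the cause, because any ammonia lost would make digestibility look higher.

If all that holds up, send a few diet and fecal samples to an outside lab. Should they agree, 61% is believable and my estimate was simply high for these cows, so keep the result. Send me the diet and fecal uNDF and protein values for each cow, with the feeding and sampling times, and we can go through them together.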